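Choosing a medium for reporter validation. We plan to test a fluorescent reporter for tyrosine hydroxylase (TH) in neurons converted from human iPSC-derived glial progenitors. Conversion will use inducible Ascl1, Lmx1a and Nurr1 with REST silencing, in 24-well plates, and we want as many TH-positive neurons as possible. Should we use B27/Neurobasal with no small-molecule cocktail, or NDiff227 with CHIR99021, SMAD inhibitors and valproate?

Choose cocktail-free B27/Neurobasal. The two options make comparable numbers of neurons, but the NDiff227 formulation leaves TH in just a few percent, roughly a tenth or less of the alternative.

1. Begin 2 µg/mL doxycycline on day 1 and include it at every feed, since factor expression depends on it.
2. Prepare Neurobasal with 1:50 B27 (no vitamin A), 1:100 non-essential amino acids, 1:100 L-glutamine and 1:500 penicillin-streptomycin. This base accounts for part of the advantage.
3. Add LM22A4 to 2 µM, GDNF to 2 ng/mL, NT3 to 10 ng/mL and dibutyryl-cAMP to 0.5 mM. These belong to the working recipe and stay when the cocktail goes.
4. Change the cells over on day 3, withholding every cocktail component. Adding the cocktail back reduces the TH fraction, mainly through CHIR99021.
5. Co-stain spare wells for TH and TAU on day 14, since morphology will not reveal subtype. Look for TH in about one neuron in five, and expect some extra dividing cells.
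6. Test the reporter on day 21, when the share reaches about one in three.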